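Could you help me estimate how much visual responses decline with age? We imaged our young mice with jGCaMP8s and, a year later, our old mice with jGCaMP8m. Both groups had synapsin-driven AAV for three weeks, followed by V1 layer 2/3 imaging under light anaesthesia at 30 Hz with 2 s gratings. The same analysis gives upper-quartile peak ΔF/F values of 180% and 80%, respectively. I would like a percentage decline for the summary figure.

Hold the figure, because the sensors alone could explain this gap. In your protocol, peaks relative to jGCaMP7f are about 1.9 for jGCaMP8s, 0.85 for jGCaMP8m and 0.4 for jGCaMP8f. Single-spike sensitivity won't predict this, since faster signals probably accumulate less and can peak between frames.

First, convert your young benchmark: 180% × 0.85/1.9 is about 80%, which matches your old mice. Then, because these ratios rest on little data, image young jGCaMP8m controls with the same stimulus and frame rate. Estimate any age effect against those animals.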